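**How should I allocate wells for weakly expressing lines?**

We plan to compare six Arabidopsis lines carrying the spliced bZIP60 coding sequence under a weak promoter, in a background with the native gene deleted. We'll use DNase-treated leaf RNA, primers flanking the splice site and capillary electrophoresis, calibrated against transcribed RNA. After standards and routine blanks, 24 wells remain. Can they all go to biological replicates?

**Best answer**

You're trusting a faint product of an enzymatic reaction to represent something already in the sample. That can fail when the reaction makes the same product from a related molecule, but the relative has to be there.

In ordinary plants it is. PCR on unspliced bZIP60 gives a small peak at the spliced position, probably because of its double hairpin, so low readings need a genomic DNA signal subtracted.

Your plants, however, have lost the native gene, and the transgene already lacks the intron. They contain no unspliced template from which a false peak could arise. Give each line four independently grown plants, keep the usual no-template and no-RT blanks, and read the spliced peak directly against the linear part of your standard curve.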